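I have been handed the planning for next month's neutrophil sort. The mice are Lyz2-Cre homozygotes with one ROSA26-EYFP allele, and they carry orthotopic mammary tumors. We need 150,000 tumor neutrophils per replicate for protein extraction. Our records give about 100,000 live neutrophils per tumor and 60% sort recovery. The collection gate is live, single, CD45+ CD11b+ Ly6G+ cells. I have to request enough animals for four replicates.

With this strain, I first ask whether the yield depends on fluorescence. Lyz2-Cre labeling can be much lower within a tumor than in healthy blood or spleen, and two Cre copies are no guarantee against that. For an EYFP sort from mammary tumors, I would provisionally allow for a fifth of neutrophils being labeled, and half of monocytes, macrophages and CD11b+ dendritic cells. Better-labeled lung neutrophils and almost uniformly positive alveolar macrophages would not reassure me about the tumor. Since labs disagree on this, I would check each population against a Cre-negative tumor-bearing control.

But our collection gate identifies neutrophils entirely by surface markers. A neutrophil goes into the tube whether it expresses EYFP or not, so the labeled fraction has no place in my calculation.

I can use the ordinary arithmetic. Each mouse should supply 100,000 × 0.6 = 60,000 cells. Dividing 150,000 by 60,000 gives 2.5, which I round up to three mice per replicate. I will request twelve animals and keep the gate as written.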